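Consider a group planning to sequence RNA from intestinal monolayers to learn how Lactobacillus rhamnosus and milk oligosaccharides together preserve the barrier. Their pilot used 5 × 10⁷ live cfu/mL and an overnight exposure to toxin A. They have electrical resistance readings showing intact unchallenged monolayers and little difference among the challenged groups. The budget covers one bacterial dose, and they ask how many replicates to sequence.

The inoculum exceeds 10⁷ cfu/mL, where synergy can disappear, so sequencing might profile an unprotected barrier. First titrate tenfold from 10³ to 10⁸ under challenge, with and without oligosaccharides, expecting a peak near 10⁵. Using final/baseline resistance, find where the combination's gain over toxin alone most exceeds the summed separate gains. Intact unchallenged monolayers cannot validate a dose, because excess bacteria may do harm only under challenge. Nor does pH 5 disqualify one. Evidence for this optimum is narrow, so confirm it, then plan replication at that dose.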